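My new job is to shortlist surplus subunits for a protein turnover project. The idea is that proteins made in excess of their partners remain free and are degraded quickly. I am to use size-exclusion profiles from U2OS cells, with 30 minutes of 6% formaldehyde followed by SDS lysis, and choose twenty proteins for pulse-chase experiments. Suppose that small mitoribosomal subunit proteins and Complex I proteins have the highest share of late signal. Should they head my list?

I can't select them on that evidence. With this treatment of U2OS cells, 28S proteins run only as monomers and Complex I proteins mostly do. That tells me nothing firm about whether they had partners before lysis, and I could spend all twenty places on proteins that were fully assembled. An intact eIF3 or MICOS peak wouldn't reassure me, because each speaks only for itself.

For the 28S proteins, I need native extraction and size-exclusion chromatography, where the particle resolves well. For Complex I, I need a native separation with mild detergent. From those runs I can divide each protein's monomer-region signal by its total.

The other candidates need evidence that their parent complexes withstand fixation and SDS. Where I lack it, I'll blot a core subunit in fixed and unfixed lysates, with no reversal step, and look for a move to high mass. Soluble complexes that fail will join the native run.

I'll fill the shortlist only with proteins that show a free pool in a preparation that preserves their complex.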